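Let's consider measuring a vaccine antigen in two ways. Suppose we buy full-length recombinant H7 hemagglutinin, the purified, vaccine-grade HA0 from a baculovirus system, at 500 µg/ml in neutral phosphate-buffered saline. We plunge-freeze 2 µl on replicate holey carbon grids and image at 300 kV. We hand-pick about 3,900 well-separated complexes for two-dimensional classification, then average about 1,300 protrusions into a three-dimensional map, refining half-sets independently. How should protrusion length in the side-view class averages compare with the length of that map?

Single-particle averaging relies on many copies of a rigid object. Full-length HA retains its hydrophobic membrane anchors, so with little or no detergent the trimers cluster into rosettes that vary in spike number and angle. Whole complexes therefore lack a common structure, and their averages can blur some spikes or show tilted ones foreshortened. A 30-degree tilt would shorten a 14 nm spike to about 12 nm. The comparison here, however, uses clear side views, which lie near the image plane, and a map built from individual protrusions. The prefusion ectodomain is rigid enough for both. Side views at different rotations about the long axis also supply the information needed to recover its length. The remaining ambiguity is where the stem meets the central hub, probably worth a nanometre or two.

Another concern is that contaminants or mixed cleavage states could put unlike objects into one average. Contaminants would have to be both abundant and similar to HA spikes to survive picking and classification, which is unlikely in purified, vaccine-grade material. Partial cleavage would matter little, because HA0 and cleaved prefusion HA differ mainly around a small loop and have essentially the same length. The large rearrangement to the postfusion form normally requires cleavage and low pH, and neutral saline gives no reason to expect it.

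The two lengths should therefore agree within the resolution of the measurements, at roughly 13 to 14 nm for the ectodomain, or nearer 15 nm if some of the connection to the hub is included. About 1,300 protrusions should give a low-resolution map adequate for that comparison, provided the mask includes the whole spike and the same endpoints are used. Agreement would support an elongated, prefusion-like trimer, although it is a consistency check on shared images and would not establish cleavage state.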